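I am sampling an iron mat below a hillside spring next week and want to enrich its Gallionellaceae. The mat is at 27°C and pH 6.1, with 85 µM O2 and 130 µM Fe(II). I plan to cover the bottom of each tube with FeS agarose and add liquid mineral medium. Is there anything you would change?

Change where the cells land. They will sink with their oxides onto your FeS, where oxygen is nearly zero. Pour a plain 0.5% agarose base first, then set the FeS plug on one side at about 45°, leaving a bare shelf beside it. Add liquid medium matched to the spring's Na, K, Mg and Ca, and start with air in the headspace. In uninoculated tubes, measure O2 and Fe(II) at the shelf over two weeks, and vary plug size or liquid depth to approach your 85 and 130 µM.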